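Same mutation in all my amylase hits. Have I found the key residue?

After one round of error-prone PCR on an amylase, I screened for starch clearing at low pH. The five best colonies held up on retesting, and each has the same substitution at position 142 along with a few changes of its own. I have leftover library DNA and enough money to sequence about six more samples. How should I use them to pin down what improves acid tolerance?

Most people would sequence more hits or recheck the template, but neither shows how frequent the mutation was in the library. Sanger reads can overlook a variant making up a tenth of the template, and a bottleneck can turn that minority into the majority. If it reached 90%, five hits would all carry it with probability 0.9^5, about 59%, even if it were useless. Their individual changes could simply have been added afterward.

Transform your leftover library, plate on antibiotic alone, and spend four samples on random colonies. Compare all changes, including synonymous ones, with those in your hits.

If the 142 change shows up, it is probably library background. Concentrate on the other substitutions, particularly neighboring or chemically similar ones. If it doesn't, use your last two samples on more random colonies, remembering that so few can only argue against a dominant variant.

Either way, confirm by making single mutants, 142 included, from a purified, verified parent clone and comparing them with it in fresh cells. Test any inactive candidates together with 142 before dropping them.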